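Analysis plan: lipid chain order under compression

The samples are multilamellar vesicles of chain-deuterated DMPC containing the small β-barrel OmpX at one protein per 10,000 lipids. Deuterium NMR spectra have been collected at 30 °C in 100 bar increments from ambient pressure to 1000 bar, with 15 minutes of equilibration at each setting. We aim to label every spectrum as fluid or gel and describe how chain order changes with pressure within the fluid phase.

Phases will be assigned from the published pressure–temperature diagram for pure chain-deuterated DMPC.

Such a diagram can mislead when much of the lipid lies close to a protein. In a 10 nm nanodisc, a small barrel has only about four lipid shells around it, and simulations suggest that the nearest two resist ordering. Gelation there can require some 600 bar more than in an empty disc. Our vesicles contain 10,000 lipids per barrel, so those nearest shells account for only about one percent of the lipid. The spectra report on essentially unperturbed bilayer, and no protein offset will be applied.

1. We will read the transition pressure at 30 °C from the diagram, using the deuterated lipid's values because it melts a few degrees below ordinary DMPC.
2. We will label spectra below that pressure as fluid and those above it as gel, confirming that the lineshape broadens at the boundary.
3. We will calculate order parameters from the quadrupolar splittings of the fluid spectra, omitting any spectrum that shows both components.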